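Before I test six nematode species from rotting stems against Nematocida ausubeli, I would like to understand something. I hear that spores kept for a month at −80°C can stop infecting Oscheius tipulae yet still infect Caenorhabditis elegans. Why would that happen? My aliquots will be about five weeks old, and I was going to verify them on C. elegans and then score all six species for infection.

A quick survey with those aliquots could label a barely susceptible species uninfected, even with essentially every C. elegans infected.

The likely explanation is that storage weakens spores, leaving them adequate only for an easy host. Whether freezing or ageing would be responsible is unknown. The fresh and stored observations also come from separate assays, so host condition or effective dose could account for the difference. Fresh spores avoid freezing and ageing and are workable, but have not been proven better side by side.

I would purify from live cultures and plate within two hours. Give duplicate 6 cm plates of two strains per species 5 million spores in 100 µl of water, with 20 L4s or young adults per plate. Run O. tipulae, C. elegans and spore-free controls with that same setup. Score after 72 hours at 23°C, rechecking negatives at 120 hours, and investigate strain, dose and extraction if a positive control fails.

Save your aliquots for routine C. elegans infections, and base this survey's negatives on fresh spores that infect O. tipulae.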